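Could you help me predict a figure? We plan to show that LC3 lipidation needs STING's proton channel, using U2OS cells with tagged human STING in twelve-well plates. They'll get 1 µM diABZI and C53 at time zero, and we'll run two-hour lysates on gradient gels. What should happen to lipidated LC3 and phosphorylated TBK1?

Your argument rests on the difference made by a single compound. That difference includes anything else the compound does to processes feeding the same outcome. Think of catalase, used to measure how much of honey's antibacterial action comes from peroxide: it can also protect bacteria from a second ingredient, methylglyoxal, and so inflate the answer.

For you, the extra process is trafficking. At time zero STING is still in the ER, and C53 can divert it into puncta that never reach the Golgi yet activate TBK1. You will probably get the figure you want, with lipidation gone and phosphorylation intact, but it won't establish your claim.

The trapping isn't found consistently across labs, so check it by staining STING with GM130. Time the Golgi peak with diABZI alone, expecting about an hour, and add C53 then, before LC3 puncta form. Keep your two-hour lysis and use the time-zero treatment as a control. Beside the blot, show confocal images testing whether STING reaches and clears the Golgi after delayed addition.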